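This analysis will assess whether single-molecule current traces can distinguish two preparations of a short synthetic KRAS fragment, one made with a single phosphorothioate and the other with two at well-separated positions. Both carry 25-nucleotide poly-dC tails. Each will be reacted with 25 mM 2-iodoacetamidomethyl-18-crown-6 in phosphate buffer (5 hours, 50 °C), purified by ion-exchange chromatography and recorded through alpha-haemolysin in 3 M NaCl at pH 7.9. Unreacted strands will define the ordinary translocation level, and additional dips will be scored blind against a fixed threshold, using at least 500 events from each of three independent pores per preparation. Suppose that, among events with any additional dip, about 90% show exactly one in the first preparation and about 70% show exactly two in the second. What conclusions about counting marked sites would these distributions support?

Let's start with what the pore senses. A sodium-bound crown ether is bulky, so it hesitates at the constriction and briefly deepens the blockade. We are therefore counting obstacles, and need to ask whether each corresponds to a phosphorothioate.

Could the reagent be labelling bases instead? Five hours at 50 °C allows some side alkylation, and unreacted strands wouldn't reveal it. But if the sulfurs contributed nothing, these nearly identical preparations should give nearly identical distributions. Random, independent labelling also yields at most about a third of dip-containing events with exactly two dips, far below 70%. Background modification can't plausibly explain the shift.

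Could one adduct rattle in the constriction and register twice? Our single-site preparation measures that, together with stray labelling: only about 10% of its dip-containing events show extra dips. That would have to become roughly seven times more common in the second preparation, despite the same chemistry and recording conditions.

We could also miss sites through incomplete labelling, adduct loss or dips too brief to resolve. Wide spacing makes merging less likely, but some undercounting is expected. If we detect each site independently with probability p and ignore spurious dips, the two-dip share among events with any dip is p/(2 − p). Setting that to 0.70 gives a rough detection probability of 0.8 per site, enough to preserve a clear difference.

So we can conclude that the traces distinguish the preparations, and that the most common nonzero dip count correctly reports one or two well-separated marked sites. Individual calls remain imperfect, since a one-dip event can come from a two-site strand. Because zero-dip events were excluded, 90% and 70% are not absolute labelling yields or overall detection efficiencies, and we haven't established counting of closely spaced sites.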